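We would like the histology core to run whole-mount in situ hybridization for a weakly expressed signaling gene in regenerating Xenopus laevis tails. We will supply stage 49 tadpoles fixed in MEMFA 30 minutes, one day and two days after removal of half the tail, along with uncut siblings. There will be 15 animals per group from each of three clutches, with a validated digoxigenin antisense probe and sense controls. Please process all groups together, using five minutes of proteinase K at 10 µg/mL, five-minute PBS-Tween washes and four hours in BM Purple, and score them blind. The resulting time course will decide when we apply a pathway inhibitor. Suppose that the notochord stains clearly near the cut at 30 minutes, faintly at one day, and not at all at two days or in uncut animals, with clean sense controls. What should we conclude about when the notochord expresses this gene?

The staining is strongest exactly when and where the notochord has just been cut open, and that makes me hesitate. By stage 49 the notochord is wrapped in a dense collagenous sheath, which a long RNA probe and an antibody conjugate may cross poorly after only five minutes of proteinase K. Amputation gives them a direct way in. Over the next day or two, wound epidermis and the regenerating bud cover that opening, while in uncut animals it never exists. I would therefore expect this same pattern from a gene expressed steadily in the notochord, as well as from one briefly induced by injury.

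Could the early signal just be reagent trapped in the wound? Short washes make that conceivable, but the sense probe should be trapped too, and it is clean. Together with the validated antisense probe, that makes me fairly confident the signal is real transcript. Three clutches, joint processing and blind scoring also make chance, batch effects and observer bias unlikely explanations. None of these controls, however, shows that the probe reached an enclosed notochord, and an access problem would repeat faithfully in every animal.

Longer development in BM Purple might bring up a weak signal, but it cannot reveal RNA that the probe never reached. The timing adds to my doubt. Thirty minutes is enough for an immediate early response, but clear staining of a weakly expressed gene so soon could easily reflect RNA that was there before the cut. If so, an inhibitor given only around amputation might miss the period when the pathway matters.

I would conclude that the transcript is probably present in the notochord at 30 minutes and at one day, and that its onset and decline are unknown. Before choosing the inhibitor window, I would hybridize longitudinal sections from all four groups, so that the notochord is equally exposed in each, with a known notochord transcript on neighboring sections to confirm detection. Only if the early peak persists there would I treat the expression as transient and induced by injury.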